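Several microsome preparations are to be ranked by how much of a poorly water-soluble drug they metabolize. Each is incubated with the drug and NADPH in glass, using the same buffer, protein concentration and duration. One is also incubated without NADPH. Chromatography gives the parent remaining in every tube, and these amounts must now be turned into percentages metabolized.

Start with where the drug goes. Of a starting amount S, preparation A loses B(A) without NADPH and a further M(A) when NADPH is present. Its control therefore contains S − B(A), and its complete incubation contains S − B(A) − M(A). Subtraction cancels the background, giving:

Percent NADPH-dependent depletion = 100 × (parent without NADPH − parent with NADPH) / S.

Now substitute a control from preparation C. The difference becomes M(A) + B(A) − B(C).

The backgrounds cancel only if they are equal, which glass and matched protein do not ensure. They can differ by tens of percentage points, so substantial turnover can appear when M(A) is zero. A difference of the opposite sign conceals real metabolism. Evidence on how often this happens is limited, so measure B by incubating every preparation in replicate with and without NADPH.

If background or scatter rivals the difference, quantify metabolites against authentic standards. With neither metabolites nor A's own control, you have one equation and two unknowns. Report the percentage recovered and call the fraction metabolized undetermined, without a provisional estimate.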